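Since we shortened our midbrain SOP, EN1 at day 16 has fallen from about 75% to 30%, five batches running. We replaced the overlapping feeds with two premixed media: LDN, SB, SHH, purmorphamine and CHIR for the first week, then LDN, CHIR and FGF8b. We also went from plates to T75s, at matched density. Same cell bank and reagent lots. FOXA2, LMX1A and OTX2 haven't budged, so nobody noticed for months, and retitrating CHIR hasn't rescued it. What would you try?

My first bet is that Hedgehog stimulation now stops too early, with reduced FGF8b exposure close behind. Either can leave EN1 low while sparing FOXA2, LMX1A and OTX2, which come on before midbrain identity is complete. I'd check these in order:

1. The rewrite may have changed the timing. Compare both SOPs day by day. If SHH or purmorphamine used to run past the first week, try 2 µM purmorphamine in the second medium through day 16. The gain depends on the recipe, and extending SHH protein too may add little. Also restore any lost FGF8b days, typically at 100 ng/mL, and any delayed start or step up in CHIR, which a dose titration wouldn't reproduce.
2. FGF8b may be fading in the premix. Add it from frozen aliquots at each feed, warm only that day's medium, and continue through day 16. This becomes my top suspect if no timings have changed.
3. The flasks may get less medium per cell. Matching 3 mL in a six-well plate takes about 23 mL per T75, fed just as often.

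Split one cell suspension six ways: the old SOP in plates, the new SOP in plates and in flasks, the new SOP in plates with purmorphamine through day 16, and the new SOP in plates with fresh FGF8b on either the current or the old schedule. Run EN1, PAX8 and BARHL1 qPCR around day 11, adding SPRY1 to report FGF signalling, then stain on day 16. Choose on the EN1/LMX1A double-positive fraction, with FOXA2 and OTX2 retained, and confirm in three runs.

If only the old SOP works, return to it and introduce one change at a time. If that fails too, make fresh stocks, since the same lots are now months older. Either way, add EN1 to your batch release criteria.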